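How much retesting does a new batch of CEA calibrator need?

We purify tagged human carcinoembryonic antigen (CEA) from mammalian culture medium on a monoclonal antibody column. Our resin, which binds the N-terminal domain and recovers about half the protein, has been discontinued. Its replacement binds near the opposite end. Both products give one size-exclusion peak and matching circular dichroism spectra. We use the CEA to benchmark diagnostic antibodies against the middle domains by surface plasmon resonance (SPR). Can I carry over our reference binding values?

Remeasure them first. CEA is a mixture of differently glycosylated molecules, and a column keeps or loses each molecule whole. The subset it prefers can carry different glycans far from where the column antibody binds, so the middle domains may react differently even though both products are properly folded.

1. Check recovery on each resin, ruling out overloading and incomplete elution. Losing half suggests that your old calibrator could itself be a skewed subset. Low binding stoichiometry for the column antibody is another clue.
2. Divide one harvest among the old resin, the new resin and a less selective route, such as tag purification. Finish all three with identical size exclusion. This step matters most, because separate harvests confound the column with the culture.
3. Capture equal amounts through the tag and test antibodies to every major epitope group. Do not normalize to a middle-domain antibody, since that could divide away the change you are looking for.
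4. Examine binding level and dissociation separately. Matching off-rates can hide different proportions of reactive molecules. Titrate Fabs and calculate Fabs per CEA as (maximum Fab response / captured CEA response) × (CEA mass / Fab mass), including glycans in the mass.
5. Follow up differences with site-specific glycan mass spectrometry. A total glycan profile can conceal opposite changes at individual sites.
6. Adopt the route that retains the epitopes your diagnostics need, and assign reference values to that material. For broad coverage, consider the less selective route or a blend.

The evidence for such distant shifts comes from HIV-1 Env, and their link to glycans is correlative. Your divided harvest will show whether CEA behaves similarly, and in which direction. I would expect little change if both resins recovered nearly everything, but your old one does not.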